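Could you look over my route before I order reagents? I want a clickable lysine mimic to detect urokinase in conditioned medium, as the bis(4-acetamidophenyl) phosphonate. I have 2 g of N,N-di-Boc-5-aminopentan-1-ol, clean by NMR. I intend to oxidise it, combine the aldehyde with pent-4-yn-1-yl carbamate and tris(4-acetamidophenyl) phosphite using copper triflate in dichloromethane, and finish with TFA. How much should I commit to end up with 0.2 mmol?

Your aldehyde's nitrogen is only one Boc group away from being able to cyclise. A Lewis acid may remove that group, and you should expect 5% or less from the condensation. Carry the nitrogen as an azide instead.

Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before it can meet dichloromethane, acid or copper. Keep batches small and shielded, and never distil them. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature.

Change your catalyst too, because the acetamidophenyl phosphite calls for boron trifluoride etherate in acetonitrile. Condense for 16 hours at room temperature. Then reduce with polymer-supported triphenylphosphine in THF, with water for hydrolysis, for about 72 hours, and filter.

Azide condensations can give around two-thirds yield, but examples are few. Pilot every step, and divide 0.2 mmol by the product of your fractional yields to set the scale. Confirm by NMR and mass spectrometry that the alkyne and both esters remain.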